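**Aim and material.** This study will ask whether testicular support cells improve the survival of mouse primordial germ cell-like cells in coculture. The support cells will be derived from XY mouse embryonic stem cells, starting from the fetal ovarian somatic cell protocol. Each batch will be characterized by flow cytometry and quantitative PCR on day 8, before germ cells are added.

Day 8 marker profiles arise from culture signals as well as genotype. Unmodified, this protocol makes XY cells female-like, and additional FGF9 changes little.

We will retain 14 μM CHIR99021 for two days after epiblast-like cell aggregation to induce Nr5a1. On day 4, cultures will receive 20 μM IWR1 or vehicle, plus BMP4 (20 ng/mL) and FGF9 (2 ng/mL). IWR1 yields Sertoli-like cells, whose support of spermatogenesis to haploid cells in cultured testes is demonstrated in only one reporter line.

Batches will enter coculture only if their Nr5a1-positive cells exceed vehicle controls in Amh and fall below them in Foxl2.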